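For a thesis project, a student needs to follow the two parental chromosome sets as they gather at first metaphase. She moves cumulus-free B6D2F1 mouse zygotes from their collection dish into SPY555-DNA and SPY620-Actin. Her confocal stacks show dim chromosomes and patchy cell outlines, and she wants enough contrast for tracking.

Remove the zona pellucida before staining, and then choose exposures afresh.

**1. Why start there?**

Removal reportedly strengthens labeling greatly, even with such small dyes. Extra dye or illumination can disrupt division.

**2. How is it done?**

She watches the zygotes in acid Tyrode's only until the zona dissolves, then immediately washes them gently through several KSOM drops.

**3. What needs checking?**

Her previous exposures may saturate metaphase chromosomes, so she pilots on zona-free zygotes. With only one laboratory's observation behind the benefit, she also compares intact siblings at identical, unsaturated settings.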